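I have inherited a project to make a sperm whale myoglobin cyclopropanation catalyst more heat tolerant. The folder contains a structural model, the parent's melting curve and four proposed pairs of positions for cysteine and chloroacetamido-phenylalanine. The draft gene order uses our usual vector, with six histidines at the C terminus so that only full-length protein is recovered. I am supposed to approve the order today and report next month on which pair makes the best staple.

Those six histidines are what I need to change. With this electrophile, as with its acrylamide and vinylsulfonamide relatives, tagged myoglobin purified on nickel can emerge as dimers and oligomers even when the positions are well chosen. I could end up rejecting our best pair.

Could I cut the tag off afterward? By then the chains might already be linked, so I will leave it out of the genes. Histidines might attack the electrophile, or the resin might crowd chains together, but the cause is unknown and the evidence is narrow. Preparing one design both ways would show whether it matters for us.

I will lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0. At that pH myoglobin binds a cation exchanger, and its cysteine should react more slowly. The clarified lysate goes onto SP Sepharose Fast Flow, followed by a linear gradient to 500 mM NaCl in the same buffer over 60 minutes at 1 mL/min. Since nothing now selects for amber readthrough, I must inspect the fractions for truncated chains before pooling.

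Next I will concentrate on a 10 kDa filter and incubate overnight near pH 8.5, giving unfinished staples time to close. In the morning I will exchange into 50 mM potassium phosphate, pH 7.0. Some designs may still be about a quarter dimer, so I will record that fraction and then remove it on Superdex 75 in the same buffer.

Only these preparations will count toward the ranking. On SDS-PAGE, a long-range staple should run ahead of the parent, and densitometry will give me the stapled, parent-like and dimeric shares. A 36 Da loss from the monomer will confirm closure. Finally, I need melting temperature, heme retention and cyclopropanation activity, because even a complete staple may add no stability or cost most of the turnover.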